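In low-coverage clonality screens, some tetraploid apples can mismatch their own deeply sequenced DNA so much that a cutoff borrowed from relatives would make clones look outcrossed. Match at homozygous sites can fall more than ten percentage points below normal.

These mismatches are genotyping error, which neither kit differences nor tetraploidy alone explains. The mechanism is unknown. A plant compound might disturb library amplification, or divergent subgenomes might confuse mapping and calling.

The problem occurs in tetraploid Malus platycarpa, while most apple genotypes behave normally. Its size shouldn't be assumed to carry over to other species or calling pipelines. The principle holds anywhere, however: if a mother's own DNA fails a cutoff, her embryos' failure cannot by itself show outcrossing. In any untested, diverse panel, include maternal replicates by default. Two add about 10% to the cost of a 20-embryo family.

This recipe from apple is workable, though its accuracy in affected families isn't established.

1. Prepare two replicates of each mother's DNA alongside her embryos, ideally from independent extractions, targeting 3X coverage.

2. Require at least 10, 11 or 12 reads per call in low-coverage samples from diploid, triploid or tetraploid mothers, respectively, and 15 in deep libraries. Keep one SNP per 1,000 bp. Score replicates and embryos against the mother's deep library, separately at her homozygous and heterozygous sites, requiring 50 of each.

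3. Before pooling, compare each mother's replicates with the rest, including a well-behaved mother of the same ploidy. If only one scores far below them, repeat it. If both do, verify the deep library's identity and review mapping and calling. Group mothers with a persistent gap separately.

4. For each group, set homozygous and heterozygous cutoffs by fifth-percentile quantile regression on replicates and any known clonal embryos, letting the heterozygous cutoff vary with coverage and taking its baseline from those clones. Embryos passing both are putative clones. About 5% of clones fail each by design.

5. For a group without known clones, lower the heterozygous cutoff by the gap between ordinary replicates and known clonal embryos. This can be about one point, possibly too little for affected mothers.

Cross-check unusual families by flow cytometric seed screening. It generally agrees with sequencing, but may give false positives of its own. Even after recalibration, sequencing may find no clones where cytometry indicates some, and the looser cutoff's rate of false clonal calls isn't established.

A shared cutoff is right when a mother's replicates agree with the pool. Likewise, when siblings prepared together pass it, read embryos far below it as non-clonal. If her replicates fall well short, use a separate baseline and withhold judgement until cytometry or deeper genotyping supports the calls.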